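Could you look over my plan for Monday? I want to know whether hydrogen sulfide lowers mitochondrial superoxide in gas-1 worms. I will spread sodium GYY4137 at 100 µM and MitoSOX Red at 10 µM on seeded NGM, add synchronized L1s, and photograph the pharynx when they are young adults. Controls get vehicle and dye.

Keep those reagents on different plates. GYY4137 can quench MitoSOX directly, leaving treated worms almost dark whatever their superoxide level. The evidence is limited, so check it without worms first.

Compare vehicle, donor, dye plus vehicle, and dye plus donor on seeded plates, then in buffer with xanthine and xanthine oxidase. Calculate (dye with donor − donor alone) / (dye with vehicle − vehicle alone). A value below one, beyond replicate scatter, shows interference.

Then pilot this unvalidated workaround. Raise the larvae at 20°C on donor or vehicle without dye. Wash the young adults three times in M9 and stain them in darkness on identical donor-free plates with 10 µM MitoSOX, just long enough for controls to clearly exceed autofluorescence. Clear the gut for an hour on plain seeded plates, then image the terminal bulb at fixed settings.

Controls given donor briefly before washing should stain normally, although that cannot exclude interference from internalized donor. Before claiming a decrease, check membrane potential, which drives dye uptake, and confirm with a genetically encoded mitochondrial redox sensor.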